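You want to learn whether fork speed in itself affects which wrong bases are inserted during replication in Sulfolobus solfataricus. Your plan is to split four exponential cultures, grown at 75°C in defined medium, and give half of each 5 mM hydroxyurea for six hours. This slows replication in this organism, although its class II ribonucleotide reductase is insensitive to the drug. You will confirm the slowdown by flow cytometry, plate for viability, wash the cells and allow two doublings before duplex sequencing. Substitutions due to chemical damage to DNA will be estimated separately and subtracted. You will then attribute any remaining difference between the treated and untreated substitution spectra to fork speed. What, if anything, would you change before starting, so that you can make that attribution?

Hydroxyurea usually confounds this kind of experiment by inhibiting ribonucleotide reductase and disturbing nucleotide supply. Your enzyme is insensitive, so it is tempting to treat the drug as a clean brake and proceed.

Imagine, though, that you obtained a reproducible shift that later proved unrelated to speed. Chemical damage is a candidate, since hydroxyurea decomposes into reactive products at 75°C, but your subtraction addresses that. Viability plating should expose heavy selective killing, split cultures control for preexisting mutations, and two doublings allow errors to become fixed in both strands.

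What remains is the nucleotide supply itself. An insensitive enzyme does not guarantee unchanged pools, because their sizes reflect consumption and degradation as well as synthesis. Slower forks consume nucleotides more slowly, and stressed cells may alter how much reductase they make. The four nucleotides need not change in proportion, and their ratios directly influence which wrong base competes successfully at the polymerase. Their overall concentration also affects whether a mismatch is extended before proofreading removes it.

Those would be true replication errors, so they would survive your damage subtraction, and flow cytometry would look the same either way. Because slowing replication can itself disturb the pools, although results on this differ between laboratories, I consider this a substantial risk.

Before sequencing, I would measure all four dNTPs by liquid chromatography and mass spectrometry in rapidly quenched samples from both arms, during treatment and recovery. Proceed with hydroxyurea only if amounts and ratios stay closely matched, since otherwise this design cannot separate speed from supply. I am confident that this measurement is necessary, though unsure which way the pools will move. Even with stable pools, describe a spectrum change as supporting an effect of speed on the errors that survive repair, because sequencing does not observe insertion directly.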